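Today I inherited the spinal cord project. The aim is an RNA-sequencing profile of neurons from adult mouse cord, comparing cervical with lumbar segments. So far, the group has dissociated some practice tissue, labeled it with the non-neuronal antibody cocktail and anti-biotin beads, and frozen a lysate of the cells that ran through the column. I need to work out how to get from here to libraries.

I cannot call that lysate neuronal yet, because poorly labeled oligodendrocytes and endothelium also run through. Brain preparations can reach 90% purity, but performance varies between laboratories, and cord needs its own check.

I will first assay Olig2 and Cldn5 against Tubb3. Persistent oligodendrocytes would make me try anti-O4 beads ahead of the cocktail. Persistent endothelium would mean including about 10 µL of CD31 MicroBeads at the anti-biotin step. Then I will assay again, count cells and quantify RNA. If either region falls short of about 100 ng, both get identical low-input libraries.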